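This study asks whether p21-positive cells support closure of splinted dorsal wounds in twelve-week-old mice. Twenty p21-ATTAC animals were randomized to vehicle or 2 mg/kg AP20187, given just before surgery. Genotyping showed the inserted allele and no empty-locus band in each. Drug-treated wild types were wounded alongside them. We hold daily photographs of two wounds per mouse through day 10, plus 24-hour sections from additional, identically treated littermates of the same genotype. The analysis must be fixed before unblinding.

**Design check.** A drug-versus-vehicle comparison can miss a real contribution when heterozygotes receive this single dose, probably because one transgene copy yields too little caspase. It can also miss when dosing waits several days, because wound edges translate stored p21 mRNA from about 90 minutes onward and the cells matter most early. These mice lack the empty locus, so they are homozygous, and they were dosed at surgery. The standard comparison will go ahead without further breeding or a new schedule.

1. **Measure the wounds.** A blinded observer will trace each photograph and divide the area by that wound's day 0 area. The two wounds will be averaged, making the mouse the experimental unit.

2. **Test the primary outcome.** We will average each mouse's values over days 1–3 and compare drug with vehicle by Welch's t-test, reporting the difference and its 95% confidence interval. Later days are secondary.

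3. **Examine the controls.** Drug-treated wild types will be plotted alongside both groups to look for slowing that does not require the transgene.

4. **Quantify depletion.** We will stain the 24-hour sections for p21 protein, since even uninjured skin holds the mRNA. Dermis and epidermis will be counted separately so that surviving keratinocytes cannot mask a dermal loss.

5. **Assess regrowth.** Epidermal tongue length will be measured in the same sections and compared between treatments.

6. **Interpret the result.** A delay will be attributed only to depleted populations. Overlapping curves with clear depletion and a narrow interval will count against a substantial role for those cells. Without depletion, the result is inconclusive.

7. **State the limits.** Results across laboratories are mixed, so any effect should be checked independently, for example with UC2288 at 10 mg/kg on days 0–2 versus days 3–5. Conclusions will not extend to aged skin, chronic wounds or p16-positive cells.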